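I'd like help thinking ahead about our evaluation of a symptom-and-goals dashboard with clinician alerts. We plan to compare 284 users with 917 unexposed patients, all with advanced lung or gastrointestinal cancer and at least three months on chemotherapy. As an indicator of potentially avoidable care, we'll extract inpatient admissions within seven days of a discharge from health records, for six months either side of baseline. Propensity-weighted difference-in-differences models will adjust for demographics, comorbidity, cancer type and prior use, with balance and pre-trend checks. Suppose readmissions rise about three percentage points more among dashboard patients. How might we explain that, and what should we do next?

Your definition counts any admission within seven days of discharge, including scheduled returns for chemotherapy, stenting, drainage or surgery. Routine chemotherapy is the lesser concern, since it is mostly outpatient and cycles usually fall outside that window. Difference-in-differences also removes stable differences in planned care. However, alerts could themselves prompt clinicians to book procedures or symptom-control stays, only in users and only after baseline. Neither weighting nor pre-trend checks would remove that. Three points among 284 users is roughly nine patients, so a few such bookings could explain much of the rise.

You therefore could not read this result as more avoidable care. It might reflect planned treatment, appropriate detection of urgent problems, unnecessary admissions, faster progression among users or chance.

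Next, have reviewers blinded to exposure classify readmissions in both groups and periods as planned or unplanned, and judge avoidability. Rerun the model on unplanned stays, report confidence intervals, and check whether alerts preceded admissions. If the excess disappears, scheduled care is the likely explanation. If it persists, examine disease progression and how clinicians respond to alerts.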